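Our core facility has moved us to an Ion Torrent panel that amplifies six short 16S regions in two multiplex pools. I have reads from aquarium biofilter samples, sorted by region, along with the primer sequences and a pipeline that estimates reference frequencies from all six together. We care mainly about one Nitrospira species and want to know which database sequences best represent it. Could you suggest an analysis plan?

Plan on seven reconstructions per sample: one for each region and one for all six. Comparing them is the most important part of the job.

Whatever the instrument, a joint mixture model fits read counts and expects a reference to contribute equally wherever it amplifies. Multiplexed primers do not behave that evenly. If one pair overproduces your Nitrospira, the model can absorb the excess by adding references predicted to amplify only with that pair. Read errors can bring in near-identical references too. Six regions may improve average resolution greatly without being best for your species.

1. Build the database for the panel's primers and your read length, permitting two mismatches per primer.
2. Remove read sequences below 0.01% of their region's total. Exclude references that match a region's primers perfectly but have no reads there. Inspect depth, because a weak amplicon can eliminate a rare organism that is really present.
3. Run the seven reconstructions on the whole community with the same settings.
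4. From each, take every group of indistinguishable references classified as your species. Errors or differing gene copies can spread one organism over several groups.
5. Divide each group's frequency equally among its members, and normalize within the species to get proportions p. Calculate ambiguity as exp(−Σ p ln p). Four equally weighted references would score four.
6. Adopt the least ambiguous run's candidates provisionally, and report all seven scores.

If a single region wins, compare the species' counts across the panel and see whether the joint run's additions amplify in only one region.

Evidence on how often this happens with six regions is thin, and selecting the narrowest run has not been validated. Test the candidates against the other regions' reads, and against a full-length Sanger sequence if you ever obtain an isolate. No run can identify a sequence that the database lacks.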